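When does dividing by a total spoil a measurement?

Immunologists meet the problem when measuring protein fragments displayed on cells. Rapidly destroying an abundant protein can increase both its displayed fragment and the total amount of the molecule carrying it, probably because fragments are in short supply. Dividing one by the other understates the increase.

Geneticists meet it when they scale RNA counts by each sample's total sequencing reads. That assumes every gene rises in proportion to the total. Many don't, and the leftover trends can make unrelated genes seem linked or obscure real links. In both fields, the divisor behaves differently from the way its user imagines.

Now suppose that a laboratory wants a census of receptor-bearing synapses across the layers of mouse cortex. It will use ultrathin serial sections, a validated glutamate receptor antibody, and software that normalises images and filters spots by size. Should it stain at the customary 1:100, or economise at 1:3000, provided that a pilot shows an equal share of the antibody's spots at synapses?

That share also has a responsive divisor. Synaptic spots correspond to the displayed fragment, and all the antibody's spots to the total carrier. Dilution lowers both, so the pilot could approve a stain that badly undercounts synapses. Unlike the sequencing problem, this one calls for no statistical repair, since rescaling cannot recover undetected spots.

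How closely the counts track is a fact about this method, known from only a few dilution series. Over roughly a hundredfold dilution, the share barely moves while detected synapse density falls two- to eightfold. The laboratory should stay at 1:100 and judge any economy by synapses per cubic micrometre, with the detection cutoff unchanged. It should dilute further only if that density holds, and reserve the share for choosing between antibodies to the same receptor.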